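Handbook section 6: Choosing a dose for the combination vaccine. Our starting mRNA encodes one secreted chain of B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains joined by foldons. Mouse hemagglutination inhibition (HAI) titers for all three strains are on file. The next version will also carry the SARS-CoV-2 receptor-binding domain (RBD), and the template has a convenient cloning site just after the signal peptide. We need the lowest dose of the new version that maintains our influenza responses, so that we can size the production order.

Fix antigen order before titrating dose. Using that convenient site would put RBD ahead of B HA, which can depress B titers and make a layout problem look like a need for more RNA.

1. Keep B HA directly after the signal peptide. It can respond poorly behind another domain, even with foldons on both sides and long linkers. If a second B HA is required, let each lead its own chain, paired with an influenza A HA.
2. Append RBD at the C-terminus, giving B, H3, H1, RBD. The A HAs remain immunogenic downstream, and RBD should elicit similar binding antibody from either end.
3. Use whole HA ectodomains, joined by foldons flanked with glycine-rich linkers. Three foldons in a chain are workable, so do not delete them merely for repeating.
4. Default to a long linker, such as 37 residues, after each foldon. Its benefit is uncertain, and both linker length and membrane anchoring matter less than order.
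5. Confirm full-length secretion, since a truncated product would confound the dose comparison.
6. Immunize at several doses alongside the original fusion, and measure HAI against every strain. Losses can reach H3 even when its immediate neighbors have not changed.
7. For each strain and dose, calculate d as the candidate's mean log2 titer minus the control's. Report the geometric mean titer ratio, 2^d, with its confidence interval. Choose the lowest dose whose lower limits all clear a margin set in advance, and check RBD-binding IgG at that dose.
8. If fusion costs potency, co-formulate RBD as a second mRNA, starting at equal masses, and titrate that mixture before ordering. This leaves the HA chain intact.

The order rests on limited mouse evidence with one B/Victoria strain, so no fixed dose correction exists. For an unfamiliar added antigen, compare both terminal positions when possible.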